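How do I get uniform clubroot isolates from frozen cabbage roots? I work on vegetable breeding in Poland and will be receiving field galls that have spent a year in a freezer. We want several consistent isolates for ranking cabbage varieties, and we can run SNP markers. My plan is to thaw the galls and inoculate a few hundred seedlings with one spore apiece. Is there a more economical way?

My first try would be whole host cells, since lone spores can leave most of your seedlings uninfected. With Alberta strains in fresh, chamber-grown canola galls, the contents of one washed cell establish about nine times in ten and usually give a nearly pure isolate, however mixed the gall. I suspect each cell is mostly one genotype, with narrowing during infection as my second guess. I'd bet on something similar in Polish cabbage, but only a few trays' worth to begin with.

First, pass the frozen material through susceptible plants to get fresh galls. At about five weeks, choose one with both alleles at two or more markers. Loosen its cells with cellulase and pectolyase, pick intact ones packed with spores, and move each through water drops until no loose spores follow. Vortex each with beads and use it for one pot.

Run about ten of these pots beside ten with single spores and ten with a cell's worth of bulk spores. Count infections and genotype the galls. Scale up whichever gives clean isolates most easily, and rank your varieties against several that pass.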